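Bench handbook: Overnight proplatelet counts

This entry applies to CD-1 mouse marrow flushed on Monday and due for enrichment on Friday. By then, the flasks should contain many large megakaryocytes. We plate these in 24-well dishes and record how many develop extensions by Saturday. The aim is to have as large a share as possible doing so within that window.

Grow the cells with serum, but run the assay without it.

1. Culture in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin until Friday, because building ploidy requires continued cycling.
2. Run the albumin gradient and wash gently in plain DMEM to limit serum carryover.
3. **Plate at once in warm, serum-free DMEM.** This step matters most. Proplatelet formation is largely confined to G1, where starvation appears to hold cells, so reusing growth medium lowers the yield. The usual hirudin supplement is now optional.
4. Keep thrombopoietin identical between compared wells, as its contribution here is unsettled.
5. Photograph hourly for 24 hours. Report 100 × megakaryocytes with beaded proplatelets / total megakaryocytes, alongside viability and raw counts, because cell loss can mimic improvement.
6. Include complete-medium wells for at least your first three independent harvests. Support comes from one laboratory and experience elsewhere varies, so confirm the gain yourself.
7. Retain those wells for work on shape, cell cycle control or stimulants, since starvation alters tips and could hide treatment effects.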